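A hasty reader of mass spectra might decide that fucose does nothing for alpha-1-antitrypsin. In one variant, this sugar favours complexes with elastase, but the advantage vanishes when the sugar chains' tips are removed to simplify the spectra. The fucose remains, but probably worked by positioning those tips.

Plate assays can likewise dismiss a sugar that a protein really recognises. The same sugar may bind when attached to albumin and appear inert on polyacrylamide, even with the coating verified, possibly because the carrier alters access to it.

In each case, a component is demonstrably present, but its effect depends on what it is attached to.

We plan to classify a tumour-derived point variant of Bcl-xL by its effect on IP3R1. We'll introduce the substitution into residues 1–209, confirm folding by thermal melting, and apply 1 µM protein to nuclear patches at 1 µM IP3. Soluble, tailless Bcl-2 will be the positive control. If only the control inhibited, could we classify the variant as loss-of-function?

The site under study has been kept while an adjoining part has been removed. If that part positions the rest, activity falls whatever the site contains.

| Case | Under study | Altered context | False conclusion |
|---|---|---|---|
| Spectra | Fucose | Chain tips | Fucose is irrelevant |
| Plate | Sugar | Carrier | Sugar isn't recognised |
| Patch | Substitution | Membrane anchor | Substitution destroys function |

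The cases share a pattern, and the anchor's mechanism remains unproven. But even wild-type Bcl-xL fails to inhibit at this dose without its anchor, despite being folded and more heat-stable. Purified Bcl-2 happens not to need one, so that control cannot rescue the classification.

Make both variant and wild type as residues 1–233. Verify each by intact mass, because unequal tail clipping could mimic a mutational effect. Titrate both at about 8–500 nM against Bax-driven liposome leakage, then record at 0.1, 0.3 and 1 µM. Call the variant defective only if it fails where intact wild type inhibits.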